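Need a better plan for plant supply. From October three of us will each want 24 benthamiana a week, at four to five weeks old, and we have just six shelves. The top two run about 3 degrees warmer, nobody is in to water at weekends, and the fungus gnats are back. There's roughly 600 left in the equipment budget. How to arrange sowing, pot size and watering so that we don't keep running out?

Sow one shared batch of 85 weekly, starting in late August.

1. Germinate on a warm top shelf and prick out at two weeks into 7 cm pots, using the other top shelf for new transplants.
2. Keep older plants on the lower four. You'll have about 255 pots, needing roughly 2.5 square metres, so measure first. If space is short, use plants at four weeks.
3. Spend about 350 on trays, capillary matting and reservoirs, and trial them over a weekend. Add a timed pump if they dry out.
4. Put 150 towards sticky traps and fortnightly Steinernema feltiae, and let the compost surface dry midweek, since wet matting encourages gnats.
5. Rotate sowing duty, label each person's 24 and discard leftovers after week five.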